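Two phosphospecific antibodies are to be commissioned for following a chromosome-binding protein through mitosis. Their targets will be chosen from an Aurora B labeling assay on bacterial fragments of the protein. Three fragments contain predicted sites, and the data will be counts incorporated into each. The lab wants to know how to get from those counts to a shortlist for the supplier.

Counts reflect both the sites a fragment contains and how well the kinase uses them in that construct. The antibodies must detect sites used in cells, so ranking by counts alone answers a different question.

Zero counts cannot eliminate a target, because a negative fragment can contain a shorter piece that labels efficiently. This is known from only one kinesin fragment pair with Aurora B and must be checked here. High counts elsewhere cannot eliminate it either.

It follows that each negative with predicted sites needs a shorter partner retaining them. Assay the two together, equally loaded, with INCENP and a known substrate. Accept only bands absent from kinase-dead, tag-only and no-substrate controls. Retain regions where either partner labels. Where neither does despite active kinase, lower the rank without excluding the region.

Positive counts still describe only a fragment, and trimming might expose a normally inaccessible residue. Therefore identify the residues by mass spectrometry and seek them in native protein from mitotic cells. Shortlist the sites supported there, even if their original fragment gave no counts.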